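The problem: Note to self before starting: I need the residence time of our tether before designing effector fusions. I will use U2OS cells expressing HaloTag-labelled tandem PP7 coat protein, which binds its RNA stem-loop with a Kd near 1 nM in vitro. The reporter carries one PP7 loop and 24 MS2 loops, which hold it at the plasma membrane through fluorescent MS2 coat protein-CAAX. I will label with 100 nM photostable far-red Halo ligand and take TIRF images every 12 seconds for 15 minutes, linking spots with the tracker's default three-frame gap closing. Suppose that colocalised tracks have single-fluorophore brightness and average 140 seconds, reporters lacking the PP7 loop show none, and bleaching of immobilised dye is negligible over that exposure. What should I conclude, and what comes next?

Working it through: It is tempting to call 140 seconds the residence time, so let me see what else could set that number. Bleaching is negligible, which removes the usual explanation. Reporters without the loop show no tracks, so nonspecific sticking and bleed-through are unlikely. Single-fluorophore brightness argues against aggregates. But it only tells me that one labelled protein is present at a time, and says nothing about whether it stays the same protein.

What happens when one leaves? At 100 nM ligand I will probably label most of the pool, so its replacement will look identical. I haven't measured the free protein concentration, but tens of nanomolar or more would be ordinary, well above the Kd. Assuming an association rate of a million to ten million per molar per second, 100 nM protein would refill the loop in one to ten seconds. That is shorter than my frame interval. Gap closing then joins detections as much as 48 seconds apart, and the membrane anchor keeps the site available for each newcomer. Turning off gap closing would therefore not be enough.

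Why would tracks end at all, then? An unlabelled protein might take over, or the reporter might detach, decay or be lost by the tracker. So 140 seconds could merge many short visits or truncate one long one, and I can't even treat it as a safe upper bound. Agreement with the in vitro affinity would not help, since a Kd fixes only the ratio of two rates.

I am confident that these data would show specific occupancy, while hidden exchange remains a substantial risk. Next I will label only a few percent of the protein, so that a departing fluorescent molecule is almost always replaced by a dark one, and lower that fraction until dwell times stop changing. I will image about every two seconds with the same total light dose, following the MS2 signal and treating reporter loss as censoring. The effector designs can wait for that plateau value, which is the residence time I actually need.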